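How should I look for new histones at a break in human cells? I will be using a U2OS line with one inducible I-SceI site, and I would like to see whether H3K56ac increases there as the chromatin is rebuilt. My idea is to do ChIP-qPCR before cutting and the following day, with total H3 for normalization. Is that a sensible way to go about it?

At a budding yeast HO break repaired by single-strand annealing, sirtuins keep H3K56ac from accumulating despite reassembly. Human cells may differ, so check for that risk. Run parallel cultures with and without nicotinamide (yeast takes 25 mM; establish an active, tolerated dose). Sample frequently from cutting through repair, since the yeast signal fades even with inhibitor. Using a validated antibody, compare (H3K56ac IP/input)/(H3 IP/input) with pre-cut values near the break and at an uncut locus. A rise only at the treated break, with comparable repair and H3 recovery, fits masking. Use total H3 loss and return to judge rebuilding.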